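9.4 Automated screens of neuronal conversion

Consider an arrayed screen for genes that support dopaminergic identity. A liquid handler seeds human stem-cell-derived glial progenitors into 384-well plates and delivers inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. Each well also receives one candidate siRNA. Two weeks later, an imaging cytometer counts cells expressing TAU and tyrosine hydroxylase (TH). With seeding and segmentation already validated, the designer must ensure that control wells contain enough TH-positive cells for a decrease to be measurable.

That baseline depends strongly on the medium. From day 3, dispense B27/Neurobasal with trophic factors, continuing doxycycline at 2 µg/mL. Exclude CHIR99021, SMAD inhibitors and valproate. Standard NDiff227 with these compounds yields similar neuron numbers but about an order of magnitude lower TH efficiency, leaving small wells with little to count. Both the base and the additives matter. Supporting data are sparse, so confirm the difference by TH staining on pilot plates. A fibroblast screen requires its own formulation, since those cells favor N2-supplemented DMEM/F12:Neurobasal and are helped by CHIR99021.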